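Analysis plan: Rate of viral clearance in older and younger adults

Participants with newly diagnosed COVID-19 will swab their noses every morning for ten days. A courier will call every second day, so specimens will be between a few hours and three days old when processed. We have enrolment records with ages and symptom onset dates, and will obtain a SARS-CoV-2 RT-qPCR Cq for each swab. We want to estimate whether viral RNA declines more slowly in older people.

A clearance slope is interpretable only if RNA survives the wait for the courier. Adding proteinase K at the laboratory would leave nasal RNases active until then, and decay in the tube could be mistaken for decline in the nose. The enzyme will therefore be in the tube before the swab.

**Collection.** Each tube will contain 20 µL of 20 mg/mL proteinase K and 980 µL of nuclease-free water, giving 0.4 mg/mL. The enzyme stays active at room temperature without additives, and batches will be used within two weeks of filling. Hanks-based medium will not be substituted, because RNA can be lost in it even with enzyme.

**Processing.** Within three days of swabbing, closed tubes will be held at 37°C for 30 minutes and then 75°C for 30 minutes. They will count as infectious until inactivation is validated for our equipment. RNA will be purified, since direct testing costs roughly two to three cycles and would miss weak, late samples.

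**Validation.** Stability evidence is thin, does not cover hot transport, and does not quantify any gain over adding enzyme on receipt. We will first digest BSA for an hour with dilutions of stored and fresh enzyme, comparing loss of the 66 kDa band on a gel. Next, we will spike intact virus at two levels, one near the detection limit, into fresh and aged tubes, with and without pooled nasal fluid. After zero, one and three days at our worst transport temperature, these will be extracted beside a reference in commercial RNA stabilizer. Fold loss will be calculated as 2^ΔCq, assuming ideal efficiency. Paired patient swabs will complete the validation.

**Estimation.** We will model log RNA concentration against days since onset, age group and their interaction, with participant random effects and nondetects treated as censored. The interaction estimates the difference in clearance. Specimens exceeding validated storage limits will be excluded.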